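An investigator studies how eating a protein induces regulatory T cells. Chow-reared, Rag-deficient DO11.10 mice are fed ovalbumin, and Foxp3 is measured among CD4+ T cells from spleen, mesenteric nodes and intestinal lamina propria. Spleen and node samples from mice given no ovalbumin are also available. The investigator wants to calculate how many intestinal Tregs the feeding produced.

**1. Can the untreated lymphoid samples serve as the intestinal baseline?**

No. Without ovalbumin, this strain has essentially no Tregs in the thymus and few in spleen or nodes, yet its gut frequency can surpass the wild-type level of roughly 10–30%. Cross-reactive food or microbial antigens probably drive local conversion. Assuming under 1% could be wrong more than tenfold.

**2. Could markers separate the older cells from the induced ones?**

They cannot do so reliably. The background cells resemble thymic Tregs by Helios, Neuropilin-1 and Treg-specific demethylation, so these features do not reveal origin. To demonstrate new conversion, transfer sorted naive Foxp3-negative cells into congenic hosts before feeding.

**3. How should the gain be calculated?**

For each tissue, subtract the mean Treg count in mice on the same base diet without ovalbumin from the mean count in fed mice, and report percentages too. Compare chow with purified casein diet, ideally begun before weaning, which reduces the background without removing it. Findings differ between laboratories, so always measure this baseline locally.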